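A brief soak in 45% acetic acid is customary for fixing fly testes. In a stain meant to reveal just one DNA strand after its labelled partner is digested, that soak can light up even unlabelled tissue, probably because acid breaks let the enzyme attack either strand.

Returning copper and zinc to the enzyme SOD1 seems equally innocent. Yet it can oxidise free cysteines, possibly explaining a resistance to aggregation that gets attributed to bound metal. In both cases, preparation alters the material in a way that imitates the effect under study.

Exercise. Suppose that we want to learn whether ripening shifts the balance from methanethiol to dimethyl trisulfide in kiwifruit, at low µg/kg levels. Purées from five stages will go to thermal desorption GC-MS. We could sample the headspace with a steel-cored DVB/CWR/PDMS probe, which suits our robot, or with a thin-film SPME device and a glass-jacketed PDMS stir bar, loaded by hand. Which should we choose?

Solution. The change being sought is one that handling could also cause. Wherever that is so, the original form can be undercounted and its derivative mistaken for a finding.

The vulnerable material, like the DNA or cysteines, is methanethiol. The counterpart of acid or copper may be steel, though oxidation on it remains unproven. A ripening fruit that makes more thiol could seem to make only more trisulfide.

Choose the film and bar. The probe's carbon coating sounds suitable, but steel-cored probes can miss methanethiol entirely and may inflate polysulfides. Unlike the fixative, a probe can't be diluted, so the remedy is different hardware. Hang the film and one bar above 3 g of unstirred purée in a 20 mL vial for 150 minutes at 40 °C, then desorb them in a single tube. Experience elsewhere is inconsistent, so first spike unripe and ripe purées with methanethiol alone, near 10 µg/kg, and check that it is recovered without extra disulfide or trisulfide.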